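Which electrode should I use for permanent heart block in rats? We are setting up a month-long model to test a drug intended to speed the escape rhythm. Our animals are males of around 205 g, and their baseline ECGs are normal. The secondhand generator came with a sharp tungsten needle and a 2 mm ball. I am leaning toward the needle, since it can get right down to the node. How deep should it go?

It should not go in at all, and I would leave both attachments in the box. Once powered, a buried needle tends to weld itself to the muscle, so removing it can make the rat bleed to death. The ball is too broad for the space and will usually damage the aorta, which is just as lethal.

Make your own electrode from 0.8 mm wire, with the end polished into a smooth dome. Through a right thoracotomy, swab the auricle aside and find the fat pad next to the aortic root. Place the dome gently on the strip of myocardium separating pad from aorta, keeping a visible gap from the vessel. Use coagulation mode at 20 W for 5 seconds. The lesion extends deep enough from there. If P waves still conduct a minute later, give one more application.

That diameter is workable rather than proven best, and outcomes are inconsistent across groups. Try a small batch first, with ECGs through week four, and count every death as a failure.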